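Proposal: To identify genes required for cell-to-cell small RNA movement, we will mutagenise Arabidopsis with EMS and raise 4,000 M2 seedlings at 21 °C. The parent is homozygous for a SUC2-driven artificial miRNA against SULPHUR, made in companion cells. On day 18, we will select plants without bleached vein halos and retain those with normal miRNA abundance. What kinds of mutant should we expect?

Review: The selection demands the disappearance of an endpoint that can be reached in more than one way. Such endpoints tend to survive the loss of either way alone. Bacteria lacking the enzyme that installs disulfide bonds still acquire them in some proteins, probably from air, so well-aerated cultures conceal some of its targets.

The counterpart of air here is probably the phloem. RNA enters it largely through primary plasmodesmata and is unloaded in young leaves. Plants with faulty secondary plasmodesmata, which form across existing walls, can keep clear though smaller halos. I would expect your selection to favour failures of silencing itself and to overlook such movement mutants. The abundance filter could then remove others, because some movement mutants also contain less miRNA.

Please rebuild the parent with the epidermal ATML1 promoter, so that the RNA must cross secondary plasmodesmata to bleach the mesophyll. Choose a clearly bleached, fertile, single-locus line. Select for partial regreening across the blade, since redundancy and the lethality of severe defects make full recovery unlikely. Favour plants whose epidermis still silences SULPHUR. For those with less miRNA, measure its mesophyll/epidermis ratio, and retain any falling below the parent's.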